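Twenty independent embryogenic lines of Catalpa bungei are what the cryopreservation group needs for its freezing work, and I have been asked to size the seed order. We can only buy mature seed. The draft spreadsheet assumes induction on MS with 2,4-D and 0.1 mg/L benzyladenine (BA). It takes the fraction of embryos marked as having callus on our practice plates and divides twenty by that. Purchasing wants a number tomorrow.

That fraction cannot tell me how many lines I will get. In this material, 2,4-D with so little BA tends to produce brown callus that later dies, so even a huge order could yield nothing.

I will budget instead for dark induction on MS with 1.5 mg/L BA and 0.2 mg/L naphthaleneacetic acid (NAA), counting only green, compact callus. That goes into the light on DKW with 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA. The resulting yellow-green tissue needs MS salts again to become embryogenic, so I will finish on 1.5-strength MS with 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA.

The explants required equal the target divided by the product of the stage rates. In round terms, that is 20 ÷ (1/2 × 1/2 × 1/6), or 480. Independent lines must come from different seeds, so I will request 700 to leave a margin. Those rates may not hold beyond one genotype, so I will follow an early batch through to embryos and recalculate.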